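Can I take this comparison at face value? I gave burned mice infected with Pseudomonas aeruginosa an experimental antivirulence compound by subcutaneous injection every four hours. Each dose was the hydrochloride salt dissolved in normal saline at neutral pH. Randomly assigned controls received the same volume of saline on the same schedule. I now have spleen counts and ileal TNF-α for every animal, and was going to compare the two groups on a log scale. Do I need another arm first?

Your two groups are enough for that question.

An extra arm matters when the dosing liquid can itself treat the infection. The familiar example is 5% DMSO with 40% PEG400. That much PEG400 inhibits P. aeruginosa, and the blend can bring down organ counts and inflammation even when delivered well away from the wound. A matched control then has milder disease, which can conceal a drug benefit beyond recovery. In that case you would choose a biologically quiet vehicle before worrying about convenient solubility.

Your compound went in as a salt in plain saline, with no cosolvent. The vehicle control is already the saline control, and any benefit of the fluid itself is matched by volume and timing. There is nothing to reformulate or pilot.

Go ahead and compare log10 spleen counts and log TNF-α between groups, using Welch's t-test if the distributions are reasonable. Report the differences with confidence intervals, and state how you handled any values below detection. You can read those differences as the compound's effect in this model.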